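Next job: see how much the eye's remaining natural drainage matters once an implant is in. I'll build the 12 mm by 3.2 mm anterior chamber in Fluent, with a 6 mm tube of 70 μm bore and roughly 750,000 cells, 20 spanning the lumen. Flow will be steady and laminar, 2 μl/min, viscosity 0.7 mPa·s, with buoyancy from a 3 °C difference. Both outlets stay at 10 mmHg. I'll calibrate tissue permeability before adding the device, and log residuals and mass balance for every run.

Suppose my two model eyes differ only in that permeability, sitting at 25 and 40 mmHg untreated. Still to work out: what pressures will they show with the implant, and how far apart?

The tube and the tissue act as parallel resistances draining to the same 10 mmHg. The chamber is so wide that it adds almost no resistance, and buoyancy stirs it with pressure differences of only about 0.001 mmHg. In the tube, the Reynolds number is about 1 and the length is about 86 diameters, so Hagen–Poiseuille flow applies and the solver should reproduce a hand calculation.

Tube resistance is 128μL/(πd⁴), or about 0.89 mmHg per μl/min. Calibration gives tissue resistances of (25 − 10)/2 = 7.5 and (40 − 10)/2 = 15 in the same units. The parallel combinations are then 0.796 and 0.841, giving pressure drops of 1.59 and 1.68 mmHg at 2 μl/min.

Is the mesh fine enough to trust such a small difference? The place that counts is the lumen, where the pressure is lost, and 20 cells across a smooth parabolic profile should get the resistance right to within a few percent. Even a 5% error would move each pressure by less than 0.1 mmHg. Both eyes use the same mesh, so they would move together, and the gap would change by only about 0.01 mmHg. Tissue resistance is already fixed by calibration. Cell size therefore won't alter the conclusion.

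The implanted eyes should show about 11.6 and 11.7 mmHg, roughly 0.1 mmHg apart, compared with 15 mmHg apart untreated. Natural drainage will carry about 11% of the flow in the milder eye and 6% in the more severe one. Closing it off altogether would raise the pressure only to about 11.8 mmHg. With this implant open, the remaining natural drainage is worth at most about 0.2 mmHg, and the tube and its outlet pressure set the result.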